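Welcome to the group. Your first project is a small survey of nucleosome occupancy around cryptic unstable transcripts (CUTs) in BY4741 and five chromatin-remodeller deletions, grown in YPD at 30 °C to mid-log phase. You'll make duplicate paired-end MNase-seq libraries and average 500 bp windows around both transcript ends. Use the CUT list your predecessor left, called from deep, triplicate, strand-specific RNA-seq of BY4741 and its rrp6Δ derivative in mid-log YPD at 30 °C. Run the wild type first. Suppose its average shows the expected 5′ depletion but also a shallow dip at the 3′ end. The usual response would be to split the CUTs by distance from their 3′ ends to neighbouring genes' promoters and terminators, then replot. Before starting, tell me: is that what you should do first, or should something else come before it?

A shallow average dip could be a weak feature of most CUTs or a strong feature of a few. In a genome as compact as yeast's, many CUTs end near another gene's promoter or terminator, so the split asks a sensible question. We should only postpone it if something would make its result misleading.

The list is the first candidate. Shallow sequencing can fragment transcripts, while permissive calling can merge them with neighbours, and either would misplace our ends. But ours comes from deep, replicated, strand-specific data in the same background and conditions, with the rrp6Δ comparison that defines CUTs. Their termination is naturally heterogeneous, and losing Rrp6 can extend some transcripts, but calling them again would not remove that uncertainty. We have no good reason to rebuild the list.

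Then there is digestion. Too little MNase underrepresents poorly released chromatin, while too much destroys AT-rich and fragile nucleosomes, which could deepen a dip. The expected 5′ depletion doesn't exclude that, but nothing here suggests overdigestion either. AT-rich neighbouring terminators would be a likely source of such bias, so the split would help us locate it before we spent anything on a titration.

Could we be seeing each CUT's own promoter? A very wide window would certainly include it, while a very narrow one would lose the flanks that define a dip. Ours reaches 250 bp either side, and CUTs are typically a few hundred bases long. Only the shorter ones should contribute their promoters, and mainly on the upstream side, so this is unlikely to create a dip centred on the 3′ end.

I'm fairly confident that nothing needs to come first. We should split by distance to neighbouring promoters and terminators, replot, and see whether the dip survives in the CUTs far from both.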